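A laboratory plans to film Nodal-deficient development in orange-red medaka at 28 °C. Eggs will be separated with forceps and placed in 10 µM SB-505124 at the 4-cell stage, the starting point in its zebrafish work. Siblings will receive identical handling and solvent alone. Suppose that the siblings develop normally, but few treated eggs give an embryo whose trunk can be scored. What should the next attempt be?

Forceps damage is the obvious suspect, but the healthy siblings would have endured the same handling. A less conspicuous assumption is that a stage suitable for treatment in one organism is suitable in a second. Conservation of a pathway doesn't guarantee that young embryos withstand its inhibitor equally well. Where they don't, exposure meant to make a block more complete can destroy the specimen before the informative defect appears.

In this case the assumption lies in the 4-cell start. Zebrafish treated then resemble Nodal mutants, but disintegration has been reported in medaka that meet SB-505124 before the blastula stage. This is an observation with no known mechanism. The laboratory could mistake such losses for an extreme Nodal phenotype, or spend many clutches varying the dose at an unsuitable stage.

The next attempt should therefore begin treatment at the blastula stage. Raise the eggs in drug-free medium, chorions on, for roughly 6–8 hours, and select those whose morphology shows stages 10–11. Do not wait for gastrulation, when Nodal will already have acted. Add the inhibitor to 7.5 µM, a working concentration though not a proven optimum, by using 0.75 µL of 10 mM stock in 1 mL. Leave it in and film until about 45 hours. Tally disintegration separately, and count as successes the intact embryos with somite loss and severe central nervous system defects, many of which should be cyclopic.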